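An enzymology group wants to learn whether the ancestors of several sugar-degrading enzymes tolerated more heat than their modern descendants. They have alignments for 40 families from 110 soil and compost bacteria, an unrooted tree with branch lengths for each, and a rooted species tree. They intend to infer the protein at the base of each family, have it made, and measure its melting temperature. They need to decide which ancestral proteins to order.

Root each family by minimal ancestor deviation (MAD) before inferring ancestors, and prefer reconciliation, with a raised transfer cost, only where transfer is scarce. The root defines which protein is ancestral, so a misplaced one means making the wrong protein.

The reasoning starts with how gene trees arise. Speciation, duplication, loss and transfer shape their branching, while substitutions accumulate along their branches. Under a roughly steady clock, two modern genes i and j are equally far from their common ancestor a, whichever hosts carried them. Writing d for path length gives d(a,i) ≈ d(i,j)/2, so 2d(a,i)/d(i,j) − 1 should be near zero. The first step is thus to choose the root minimizing the root mean square of this quantity over all leaf pairs. That is MAD. It weakens as rates diverge, and its accuracy when transfer itself changes rates is not established.

Parsimonious reconciliation instead reads the root from how the branching fits the species tree. Each transfer or reconstruction error blurs that signal. Heavy transfer pushes the chosen root toward a tip, so the supposed ancestor may resemble one modern enzyme. The second step is therefore to reconcile the MAD-rooted trees with the species tree and count transfers per leaf.

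Third, keep MAD above roughly 0.05, or 0.1 for nearly error-free trees. Below that approximate boundary, take the cheapest reconciliation root with loss 1, duplication 2 and transfer 5. This beats the customary transfer cost of 3, possibly because wrong roots become harder to excuse. Costs above 5 are untested, and the benefit may not extend to event counts or family origins.

Finally, divide the smaller root clade's leaf count by the larger's. Across widespread families, agreement with the species tree gives indirect support, provided transfers seldom cross its deepest split. Accept MAD roots with slightly higher reconciliation costs, and reconstruct the proteins at the chosen roots.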